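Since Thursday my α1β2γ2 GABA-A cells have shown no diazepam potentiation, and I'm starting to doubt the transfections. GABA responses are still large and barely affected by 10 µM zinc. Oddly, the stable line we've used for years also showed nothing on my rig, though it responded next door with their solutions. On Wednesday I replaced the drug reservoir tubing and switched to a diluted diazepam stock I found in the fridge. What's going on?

The fridge diazepam is the likeliest culprit, with the new tubing second. Your transfections look fine: large currents that resist 10 µM zinc indicate γ2 incorporation, and the stable line failing only on your rig points to solutions or delivery.

1. The stock may contain much less diazepam than its label says. Dilute aqueous diazepam is lost to some plastics, stronger solutions can precipitate in the cold, and you can't verify how this one was made. Prepare 10 mM in DMSO, freeze aliquots protected from light, and dilute to 1 µM in glass on the day, matching the DMSO in your controls.

2. The tubing may be absorbing the drug or failing to deliver it. PVC, including many Tygon grades, and silicone take up diazepam while letting GABA through normally. Use PTFE or FEP with minimal flexible joints, and run dye through to check the flow and outlet alignment.

3. Your GABA concentration may be too high, particularly if you also remade that solution. Diazepam increases apparent GABA affinity, so it does little to a nearly saturated response. Aim for 10 to 20% of the current evoked by 1 mM GABA, often reached at 1 to 5 µM.

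The quickest test is to take next door's working GABA and diazepam solutions and run them through your rig on the stable line. Get three steady GABA responses, preapply 1 µM diazepam for 30 seconds, then coapply. You should see roughly a doubling or more.

If potentiation returns, swap in your diazepam and then your GABA to identify the bad solution. If it doesn't, bypass the new tubing with a puffer pipette or a borrowed line. Have your neighbours try the fridge stock too, since both of Wednesday's changes could be contributing.

Should it still fail, try 10 µM flumazenil on the control GABA response. A clear reduction suggests that diazepam contamination is already potentiating your baseline, in which case replace the reservoirs and clean the manifold.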